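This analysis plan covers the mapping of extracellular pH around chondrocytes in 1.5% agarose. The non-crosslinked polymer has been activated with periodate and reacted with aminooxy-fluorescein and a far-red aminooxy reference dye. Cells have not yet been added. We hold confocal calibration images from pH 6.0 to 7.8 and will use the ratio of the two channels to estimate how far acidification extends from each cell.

Washing until the water is nonfluorescent is customary, but much of the remaining dye can stay unbound for weeks and distort the maps. We will therefore dissolve the agarose fully in DMSO, precipitate it with acetone, soak it overnight in acetone, then dry, recast and recalibrate it.

Acceptance will rest on photobleaching several spots, with water-washed gel as a positive control. We will divide the intensity regained by the intensity bleached away, following spots for about 500 seconds and one for 1–2 hours. Unless this fraction plateaus indistinguishably from zero in both channels, purification will be repeated.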